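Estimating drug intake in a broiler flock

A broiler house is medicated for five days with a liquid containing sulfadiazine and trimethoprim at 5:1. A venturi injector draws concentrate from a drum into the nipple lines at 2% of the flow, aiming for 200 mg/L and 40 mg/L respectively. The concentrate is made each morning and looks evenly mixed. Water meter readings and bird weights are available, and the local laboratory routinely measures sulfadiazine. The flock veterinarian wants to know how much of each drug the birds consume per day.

The concentration of one ingredient at a drinker does not establish the concentration of another. The label gives their ratio in the bottle, and the less soluble drug can be lost between drum and bird, probably by precipitation. Trimethoprim can arrive at about a twentieth of target while its sulfonamide partner is near target. This can happen with fresh, uniform-looking concentrate, even if the product contains an organic diluent. **Each drug therefore needs its own assay in water taken from the nipples.**

1. Divide each target by the injection fraction. Here the drum must hold 10 g/L of sulfadiazine and 2 g/L of trimethoprim. Published solubility only flags risk, since delivery can be lower than a saturated concentrate would supply.
2. Test the concentrate in farm water at house temperature for the full day between renewals.
3. Assay both drugs in the drum and at several nipples, before each renewal and about 1, 4, 8 and 12 hours afterwards.
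4. Calculate recovery as measured concentration divided by target. If both drugs are low early, the lines may still be filling. If one stays low, it is being lost selectively, and comparing drum with nipples shows where.
5. For each drug, multiply concentration (mg/L) by intake (L/kg) in each interval, and sum over the day to obtain mg/kg. Report an unassayed drug as "not determined", footnoting its nominal dose and warning that delivery may have been far lower.
6. Look for deposits daily. After treatment, flush and continue sampling, because trimethoprim can persist for three days or more.

If recovery is poor, try weaker concentrate at a higher injection fraction, or another formulation, and repeat the assays. Check plasma before attributing an effect to both drugs. Evidence on the size of these losses is narrow, so measure them in your own house and never apply a borrowed correction factor.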